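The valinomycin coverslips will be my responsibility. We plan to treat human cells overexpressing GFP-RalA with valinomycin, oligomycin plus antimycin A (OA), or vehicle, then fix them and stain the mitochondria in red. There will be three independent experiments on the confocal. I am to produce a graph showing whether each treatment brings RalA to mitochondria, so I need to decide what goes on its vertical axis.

Signal just outside a mitochondrial mask earns no overlap credit, however neatly it surrounds the organelle. RalA forms rings after both of my treatments, and overlap detects the OA response but misses nearby RalA after valinomycin. That miss is known from practical experience rather than a quantified comparison.

So I cannot choose a metric by spotting rings. I need to inspect each treatment and run line profiles across the rings in both colours, keeping overlap where the peaks coincide and using proximity where they are displaced.

For proximity, I will apply a median filter, a top-hat filter and a threshold to each channel and average the binary masks. Each sliding window, initially 64 × 64 pixels, gets its mean nonzero value multiplied by the lesser of green/red and red/green. An image's index is the mean of its nonzero windows, and I will pick fields randomly in all three experiments.

I will plan two panels: overlap for OA against vehicle, and proximity for valinomycin against vehicle, the latter labelled as relocalization near mitochondria.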